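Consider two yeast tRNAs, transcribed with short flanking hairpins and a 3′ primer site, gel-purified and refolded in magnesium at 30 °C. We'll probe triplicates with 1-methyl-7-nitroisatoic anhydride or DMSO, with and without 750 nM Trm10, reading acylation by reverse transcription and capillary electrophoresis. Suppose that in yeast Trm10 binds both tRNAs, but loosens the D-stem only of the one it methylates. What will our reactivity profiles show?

The reagent acylates 2′-hydroxyls at flexible nucleotides, so a paired D-stem gives little signal and a loosened one gives more. Binding alone would mainly leave reactivity unchanged or lower it at contact sites. Enzyme-dependent nicks could also stop reverse transcription, but these would appear in the matching DMSO sample.

The flanking hairpins could mislead if they paired with the tRNA or obstructed Trm10. To erase the contrast, however, they would have to disable most molecules. Such hairpins fold locally and extend from the acceptor end, away from G9 and the core, so this is unlikely. The enzyme-free profiles will also reveal any substantial misfolding.

The reaction also lacks cellular modifications and, as described, a methyl donor. Trm10 can bind tRNA without cofactor and recognises unmodified transcripts, although it can be less selective in vitro. A methylation assay on these constructs would confirm that they keep their substrate and nonsubstrate identities.

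The likeliest result is increased D-stem reactivity with Trm10 in the substrate tRNA, with no comparable increase in the other. Both may show patches of protection where the enzyme binds, and incomplete occupancy would reduce the size of the changes without reversing them.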